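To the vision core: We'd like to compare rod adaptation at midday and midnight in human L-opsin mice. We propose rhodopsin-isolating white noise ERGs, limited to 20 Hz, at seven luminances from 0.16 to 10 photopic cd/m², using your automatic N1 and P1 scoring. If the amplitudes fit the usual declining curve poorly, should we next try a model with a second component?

Before changing the model, we would examine what goes into it. Automatic scoring presumes that a response keeps its shape as conditions change. When polarity switches, the software simply measures whichever deflection now points the right way.

In your series, that could make N1 appear to fall and then rebound. A second component might fit beautifully, and any day-night shift in the switch would be misreported as a change in rod gain.

The specific concern is that, around 2.5 to 10 cd/m², these mice can give a rhodopsin response resembling a cone response turned upside down, and only slightly smaller. Its trough near 40 ms is an inverted P1. Signalling from rods to cones through horizontal cells could explain this, but that is unproven, and not every lab gets the same result. You should check at both times of day.

Please book two rhodopsin and two L-opsin runs per luminance at matched mean chromaticity, plus a steady background. Before scoring, we will overlay each rhodopsin trace on the noise, the dimmest rod trace and the negated L-opsin trace for that level. Refit your original model using only levels with the normal rod shape. Inverted traces should have their own panel, without being flipped or entered as zeros.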